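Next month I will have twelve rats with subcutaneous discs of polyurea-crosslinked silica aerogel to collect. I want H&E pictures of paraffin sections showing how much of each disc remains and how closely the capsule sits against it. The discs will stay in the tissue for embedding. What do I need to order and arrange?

The slides matter most. Our usual poly-L-lysine ones grip this aerogel poorly, as do silane and Superfrost, so it readily comes off 5 µm sections early in H&E. I could end up photographing a hole and calling it degradation. I will order egg albumin-coated glass, which keeps it in place through coverslipping. Before the full run, I will stain alternating sections on both slide types together, checking for the disc before dewaxing and after coverslipping. I will score no empty space as degraded on its appearance alone.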